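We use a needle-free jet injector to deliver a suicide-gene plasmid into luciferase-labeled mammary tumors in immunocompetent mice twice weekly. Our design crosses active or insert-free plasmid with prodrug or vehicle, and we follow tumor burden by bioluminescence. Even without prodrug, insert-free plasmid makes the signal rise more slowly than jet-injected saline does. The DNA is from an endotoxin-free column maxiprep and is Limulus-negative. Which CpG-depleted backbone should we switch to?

Try cleaning your present DNA before recloning. Whatever the injector or readout, you are repeatedly putting a bacterial product into tumors. It can contain immunostimulants invisible to the Limulus test, and a new backbone prepared the same way could carry them too.

Adjust each plasmid to 0.8 mg/ml in TE, with sodium acetate, pH 5.2, at 0.3 M. Mix in 0.03 volumes of Triton X-114 previously equilibrated against TE. Give it 15 minutes on ice, ten minutes at 37°C, and a two-minute, room-temperature spin at 400 × g. Collect the upper layer. After three such rounds, precipitate with 0.7 volumes of isopropanol, rinse with cold 70% ethanol, and redissolve. Keep all reagents endotoxin-free.

Support for this precaution comes from one laboratory, so verify it in your model. Image mice given saline or one vector batch before and after cleanup, at equal dose and supercoiled content. If the cleaned vector tracks saline, keep your backbone and rerun the design with extracted plasmids. Pursue CpG depletion only if the slowing persists.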